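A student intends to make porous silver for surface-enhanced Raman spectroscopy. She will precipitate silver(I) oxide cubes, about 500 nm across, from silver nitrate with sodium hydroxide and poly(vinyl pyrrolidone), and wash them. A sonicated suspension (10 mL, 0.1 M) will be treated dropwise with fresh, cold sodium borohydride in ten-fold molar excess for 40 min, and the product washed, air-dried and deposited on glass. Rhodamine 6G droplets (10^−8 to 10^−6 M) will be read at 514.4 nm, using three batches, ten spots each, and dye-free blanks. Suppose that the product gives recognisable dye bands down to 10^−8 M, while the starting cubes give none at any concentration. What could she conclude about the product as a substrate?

Surface enhancement was developed on roughened and aggregated metallic silver, and it relies on conducting metal with nanoscale gaps that the dye can reach. Since she starts from an oxide, I would first ask whether enough remains to damp the plasmon. That would take a substantial unreduced fraction or a thick surface coat. Borohydride reduces silver oxide readily and can supply up to eight electrons per ion, so a ten-fold excess is ample even with some hydrolysis. The solid also shrinks as it reduces, opening pores that admit more reagent. A thin film formed on drying, or leftover polymer, might cost some signal, but neither could create the bands, and seeing them at 10^−8 M shows that enough active surface is accessible.

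The other consideration is that rhodamine 6G absorbs strongly at 514.4 nm, so molecular resonance contributes to its signal. That cannot explain the result by itself, because the dye is equally resonant on the oxide cubes, and unenhanced Raman bands at this concentration would be far too weak to see. It does mean that the sensitivity belongs to this dye and wavelength.

She can conclude that reduction turns the inactive cubes into an effective SERS substrate, detecting rhodamine 6G down to at least 10^−8 M under resonant conditions, provided the blanks lack those bands. Nanostructured metallic silver is the natural explanation. Diffraction and electron microscopy would document its phase and porosity, while sensitivity to non-resonant analytes would need its own measurement.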